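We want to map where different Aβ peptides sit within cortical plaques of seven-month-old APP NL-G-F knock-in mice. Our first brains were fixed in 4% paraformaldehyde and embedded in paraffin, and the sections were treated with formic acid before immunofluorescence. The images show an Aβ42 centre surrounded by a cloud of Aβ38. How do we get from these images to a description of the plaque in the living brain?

An image records the original deposit as altered by fixation and retrieval. Formic acid exposes epitopes but also dissolves aggregates, so weakly fixed peptide could spread or disappear. That mechanism is unproven, but paraformaldehyde-fixed knock-in plaques can show hazy Aβ38 while Aβ42 barely changes. Your cloud therefore has two possible sources, biology and preparation.

To separate them, vary only fixation. After saline perfusion, immerse one hemisphere for a day in Bouin's fluid (saturated aqueous picric acid, 37% formaldehyde, glacial acetic acid, 15:5:1) and its partner in paraformaldehyde. Stain and image identically. If Bouin's gives solid plaques, the cloud depends on preparation. Map the peptides in Bouin's tissue.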